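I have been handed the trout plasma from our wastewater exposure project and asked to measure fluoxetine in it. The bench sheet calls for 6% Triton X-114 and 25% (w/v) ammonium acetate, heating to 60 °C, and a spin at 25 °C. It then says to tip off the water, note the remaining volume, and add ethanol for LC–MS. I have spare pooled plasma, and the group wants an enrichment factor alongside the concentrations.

Tipping off the water only works if all the water is on top. At 20–30% ammonium acetate, I could instead have surfactant in the middle with aqueous liquid on both sides. The higher density of salt solution probably contributes, but I cannot assume the extract floats and skim the top either. That pattern comes from a single plasma system, so I need to see what trout plasma does.

I will take some of the pool through the heating and spin, count the layers, and find the viscous phase. Then I will decant the upper liquid into a labelled vial. If there is a bottom aqueous layer, I will slide a microsyringe down to the floor of the tube and draw it off slowly, saving that too. A second spin will show whether I missed any. After that I can measure the surfactant and add the ethanol.

The order matters most. Once ethanol goes in, any salty liquid left behind becomes part of the sample, and I lose the chance to measure the surfactant alone.

For theoretical enrichment I will divide plasma volume by surfactant volume, state that basis, and account separately for dilution. Suppose the bottom layer were half as large as the surfactant layer. Following the sheet would make my volume 1.5 times too large and my enrichment two thirds of its proper value. Every replicate could share that error, so good precision would tell me nothing about it.

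I will assay the saved liquids for fluoxetine, compare spikes added before and after extraction for recovery, and check matrix effects separately. Before committing the fish samples, I will also try 10% salt, raising the pH if this basic drug needs better recovery. If that pilot gives adequate recovery and two layers with surfactant underneath, I can drop the syringe step.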